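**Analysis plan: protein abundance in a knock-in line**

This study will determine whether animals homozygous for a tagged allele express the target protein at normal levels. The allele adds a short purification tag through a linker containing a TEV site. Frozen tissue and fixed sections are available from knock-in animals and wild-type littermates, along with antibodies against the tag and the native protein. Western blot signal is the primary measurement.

**Rationale.** Abundance will be judged after tag removal. Even a small tag can smear a band and make normal levels appear significantly reduced. Equal loading, a distant epitope and larger densitometry boxes do not establish equal detection. The evidence for this artifact comes from one protein, and some tags do lower expression, so no correction factor will be assumed.

**Procedure.**

1. We will probe with an antibody against the portion that remains after cleavage.
2. Lysates will be prepared without SDS, heating or cysteine-alkylating inhibitors, all of which inactivate TEV.
3. A pilot digest will start with one part TEV to fifty parts protein by mass, at pH 8 with 1 mM DTT, for one hour at 30°C. We will increase enzyme or time until the protein loses its tag signal and runs as a single band near the wild-type position.
4. Every lysate from both genotypes will be split into protease and mock aliquots and incubated identically.
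5. Aliquots will then be denatured, and all four conditions will be run together.
6. We will quantify the entire band region, including any smear, and normalize to loading.

**Estimation.** We will calculate R = mean knock-in signal / mean wild-type signal separately for mock and cleaved samples, each with a 95% confidence interval across animals. The cleaved R will be the abundance estimate.

**Interpretation.** A low mock R that rises to about one after cleavage will be read as a detection artifact. An R that stays low after complete cleavage will be read as a probable real reduction. If complete cleavage cannot be achieved, any deficit will be reported as reduced blot signal, with abundance unresolved pending independent measurements.

**Verification.** We will check that protease leaves the wild-type signal unchanged, and will confirm the conclusion by immunostaining permeabilized sections with an antibody against the native protein.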